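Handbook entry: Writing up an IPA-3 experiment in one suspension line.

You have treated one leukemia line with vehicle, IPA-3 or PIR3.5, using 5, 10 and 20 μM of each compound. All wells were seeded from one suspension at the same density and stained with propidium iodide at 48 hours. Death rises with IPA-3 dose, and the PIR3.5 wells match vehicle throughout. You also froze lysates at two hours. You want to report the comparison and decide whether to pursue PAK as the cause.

An isomer that does not inhibit PAK can still have toxicity of its own, and that toxicity depends on the cell line. In HL-60, PIR3.5 can kill far more cells than IPA-3, leaving the comparison silent about mechanism. Here it matches vehicle in your own line, at your doses, density and duration. The control is usable, so proceed with the ordinary analysis.

1. Plot all three treatments with their replicate variation. Showing vehicle beside PIR3.5 lets readers see that the isomer was tolerated.

2. Report the excess death with IPA-3 at each dose. Using PIR3.5 or vehicle as the baseline gives essentially the same answer, because they coincide.

3. Give the usual interpretation. The result argues against redox toxicity shared by the two compounds and is consistent with PAK involvement, although it does not prove specificity.

4. State the nominal doses and seeding density. Accumulation differs between lines and densities, so comparisons across them call for measuring IPA-3's cellular fluorescence. You have one line at one density, and your comparison needs no such adjustment.

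5. Blot the two-hour lysates for phospho-PAK2 Ser141, phospho-cofilin Ser3 and both total proteins. Early samples matter because total PAK falls as cells die. Check whether phosphorylation declines over the doses that cause death, which would add indirect support.

6. Follow up with an unrelated PAK inhibitor or genetic depletion. Judge depletion by the phospho-PAK remaining, because much of the active form can persist after most of the protein is gone. Attribute the killing to PAK if comparable suppression reproduces it.

The present comparison can go into your report as it stands, and PAK is worth pursuing.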